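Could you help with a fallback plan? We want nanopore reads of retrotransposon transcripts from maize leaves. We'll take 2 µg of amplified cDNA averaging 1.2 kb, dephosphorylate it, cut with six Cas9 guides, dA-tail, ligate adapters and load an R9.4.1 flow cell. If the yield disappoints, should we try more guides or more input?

Your plan counts on one small chemical change to make a very plentiful material inert. Such changes often leave some activity, and quantity makes up for weakness. A biotin-synthesis enzyme stripped of its catalytic serine, for instance, can still keep bacteria growing if they overproduce it.

What you have in excess is DNA ends: about 5 pmol, or 25 times as many as in the same mass of 30 kb genomic DNA. Phosphatase leaves their 3′ hydroxyls, which probably join one adapter strand, so adapters survive cleanup and occupy pores without delivering reads. With human cDNA, over half the available pores show adapter. I suspect maize will do likewise, and you would blame sound guides. More input would bring more ends.

I'd block them from the outset. Before dephosphorylating, incubate your 2 µg with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer for two hours at 37 °C. Inactivate at 75 °C for 20 minutes and bead-purify. Separately, Cas9 clings to one cut end, so digest it with thermolabile protease and inactivate that before tailing, which may give about fourfold more data. Watch the first 30 minutes of the run, when adapter occupancy should be close to nil.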